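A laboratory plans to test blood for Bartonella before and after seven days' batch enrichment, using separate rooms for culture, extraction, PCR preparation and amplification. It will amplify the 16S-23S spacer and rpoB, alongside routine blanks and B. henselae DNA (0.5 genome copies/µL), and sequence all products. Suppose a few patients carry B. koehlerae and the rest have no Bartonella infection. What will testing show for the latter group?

An uninfected patient's blood supplies no Bartonella template, so a false diagnosis would require something to introduce it or imitate it. Anticoagulant, haem and tube surfaces can inhibit PCR or reduce recovery, but cannot create a positive.

Water, extraction reagents and medium can carry DNA from environmental relatives such as Mesorhizobium, which some Bartonella spacer primers amplify. Trace contamination can appear sporadically and miss the blanks. This would matter if bands were scored as positives, but every product is sequenced, and the spacer and rpoB sequences distinguish these organisms from Bartonella.

Carryover could supply authentic template. However, at 0.5 genome copies/µL, a whole microlitre of control would often transfer no genome, and any product would read as B. henselae. Transfer from a B. koehlerae specimen would be harder to recognise, and separate rooms do not protect neighbouring cultures within a batch. Still, few specimens are positive, loads are usually low and growth is slow, so this is unlikely with closed vessels handled individually.

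The enrichment medium could also contribute template if supplemented with animal blood. Sheep blood, for example, can carry B. melophagi despite passing ordinary sterility checks. That would produce positives only after medium addition, with a ruminant-associated sequence shared across patients. No such supplement is specified, so it cannot be assumed. If one is used, the blanks should include complete medium from the same lot, incubated for seven days, because water blanks would miss it.

The uninfected patients should therefore show no sequence-confirmed Bartonella at either locus, before or after enrichment. An occasional nonspecific band may appear, but sequencing should keep it from being reported as infection.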